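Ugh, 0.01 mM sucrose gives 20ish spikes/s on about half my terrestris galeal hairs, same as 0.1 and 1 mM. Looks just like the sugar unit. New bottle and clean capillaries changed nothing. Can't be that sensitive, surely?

Probably not. A flat rate over a hundredfold range suggests those hairs are responding to the water itself, or to your electrolyte if you use one. A-type hairs 4 to 6 from the tip tend to fire more to water than hairs 1 to 3, which could be your half. Those spikes look like the sugar unit's and may even come from the same cell, so shape doesn't establish that sugar is driving them.

Try this on a few active and quiet hairs, with three minutes between contacts:

1. Apply the diluent alone, before any sugar. The same 20 spikes/s means this isn't sucrose sensitivity. If firing only appears after strong sucrose, it's carryover on the hair, so rinse between contacts.
2. If you use electrolyte, cut it tenfold. Salt-driven firing should fall, while a water response should persist.
3. Add around 100 mM lactose to the diluent, checking that it doesn't excite the quiet hairs. Reversible suppression supports a water response.
4. Run 3, 10, 30 and 100 mM sucrose. Intervals shorter than a refractory period suggest another cell joining in, though sucrose itself recruits more than one, so this won't identify the water spikes.

Note each hair's position. If the active ones are mostly 4 to 6, use hairs 1 to 3 in every bee, and take the threshold as where firing rises reliably above each hair's own blank. Show the active hairs separately as raw counts, because sugar can suppress water firing, so subtracting the blank underestimates their sugar response and can even make it negative.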